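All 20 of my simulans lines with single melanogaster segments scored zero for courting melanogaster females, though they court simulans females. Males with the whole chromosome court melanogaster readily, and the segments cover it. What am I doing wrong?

Probably just the choice of female. Rejection of melanogaster females likely rests on several cues, so one segment can shift preference and still score zero. Try F1 hybrid females, which carry the inhibitory melanogaster pheromone 7,11-heptacosadiene but are rejected less strongly. To breed them, confine melanogaster virgins a few hours old with twice as many week-old simulans males.

This may not suit your stocks, so pilot it: segment-free males should court F1 females sometimes but prefer simulans, and whole chromosome males should reverse that. Then test each line with F1 and simulans females separately, scored blind, allowing roughly 80 males per female type. Look for lines that court F1 females more often, using Fisher's exact test with Holm correction. Compare within lines, with the other lines as your reference, because segments or their markers can lower courtship overall.

Retest any hits with simulans females perfumed with the pheromone or solvent alone. Perfuming might also serve for screening, at a dose that roughly halves courtship by pure simulans.

Before building anything, check that your segment and whole chromosome males are otherwise comparable and were run alongside. If the whole chromosome males have a hybrid background, a different X or cytoplasm, or are homozygous where your segments are heterozygous, that could explain the difference, and you need to compare matched genotypes. Duplications also miss recessive alleles. The less likely possibility is a single locus in a gap between segments, or in a piece lost during stock keeping. Genotyping the current stocks, ideally by light sequencing, will show whether you need to fill a hole.

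If no line shifts, it may take alleles at two or more places, interacting or adding up, so ask which regions are necessary. Start from the whole chromosome and make recombinants that replace progressively more of it with simulans from each end, then see where courtship drops. Once you have candidate regions, combine them to test whether they are sufficient. If sterility (usual in these hybrids) or inversions prevent that, cross your fertile stocks to stack segments, aiming for promising lines and large blocks first, since there are 190 possible pairs.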